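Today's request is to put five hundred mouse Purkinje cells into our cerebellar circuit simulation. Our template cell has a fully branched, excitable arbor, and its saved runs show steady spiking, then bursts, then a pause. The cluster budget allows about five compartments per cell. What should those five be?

One is the untouched soma. Three can hold the pooled branches, with radii √(Σrᵢ²) and lengths Σ(lᵢrᵢ)/Σrᵢ. Stopping there would leave a stubby dendrite, probably with no steady spiking. The same shrinkage can rob neocortical pyramidal models of bursts, so I mustn't judge success from one mode.

Spending the fifth on extra load wouldn't separate the spike generators. I'll spend it on a narrow, active neck between soma and dendrites, trying 3 µm by 400 µm first.

Each candidate needs its own factor C, old dendritic area over new, multiplying dendritic capacitance, calcium shell depth and all channel, pump and exchanger densities. For potassium buildup, I'll begin with the rate coefficient divided by C and adjust.

Most of my time belongs to neck length, since those dimensions come from just one model and our axial resistivity may differ. I want the entire cycle back. If the cell jumps straight into bursts, I'll extend the neck. If it never bursts, I could have overshot or undershot. I'll also compare synaptic responses before making copies.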